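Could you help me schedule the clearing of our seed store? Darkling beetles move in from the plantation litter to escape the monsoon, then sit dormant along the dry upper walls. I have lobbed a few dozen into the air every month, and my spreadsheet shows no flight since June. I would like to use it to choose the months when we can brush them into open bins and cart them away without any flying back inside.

Recheck flight before choosing dates. Dormant darkling beetles can ignore tossing while fully able to fly, so your flightless season may not exist. Half submerge an earthen tile in a tray of water, away from the sides, and put about 20 randomly chosen beetles on its wet, exposed top. Their urge to get dry gives them a motive, and the moat leaves flight as the exit. Count takeoffs monthly until after arousal. Any flight rules out open bins that month. The test can miss fliers, so lids remain sensible even when none leave.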